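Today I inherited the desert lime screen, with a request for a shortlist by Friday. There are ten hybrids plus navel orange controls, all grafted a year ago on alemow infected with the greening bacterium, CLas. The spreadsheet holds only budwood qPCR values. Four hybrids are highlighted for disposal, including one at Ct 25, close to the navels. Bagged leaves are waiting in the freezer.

What does Ct 25 actually tell me? That budwood was connected to infected alemow, which probably sends bacteria upward, and the assay cannot distinguish dead arrivals from a growing population. Even that hybrid could have clean leaves and noninfectious wood. I am changing all four to unresolved.

This week I can confirm the rootstocks and run the frozen midribs. Friday's list will be provisional, since I want repeated midrib and flush samples through year two.

I also need to know whether the wood transmits. Before any rootstocks decline, I will graft two 3–5 cm tip pieces per plant onto healthy sweet orange, assay part of each, tip-prune at three months, and test recipient leaves at 12 and 24 months. Cutting back comes last, to 5 cm above the union, with new leaves tested on day 30. The navels get everything too.

I will discard only for repeatable leaf infection or navel-like transmission. Hybrids negative in all three tests, with navels positive, stay. I cannot exclude slight infection, so I will keep sampling them.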